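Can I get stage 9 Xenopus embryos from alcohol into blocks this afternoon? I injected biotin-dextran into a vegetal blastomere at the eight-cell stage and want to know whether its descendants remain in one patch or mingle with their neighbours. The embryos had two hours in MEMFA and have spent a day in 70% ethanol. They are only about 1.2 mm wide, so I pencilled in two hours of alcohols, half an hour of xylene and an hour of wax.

Stage 9 embryos are densely filled with yolk, especially where your clone lies, and such embryos are reported to cut better after a whole night in xylene. Plan to embed tomorrow morning.

Your half hour fits their width and the familiar warning about brittle tissue. However, yolk may be slow to surrender its alcohol, and an hour of wax is unlikely to make up for incomplete clearing. You could lose the very cells you want to map.

This afternoon, give them one hour in absolute ethanol followed by one hour in absolute isopropanol. In the evening, move them into pure xylene at room temperature for **12–16 hours**. Tomorrow, infiltrate for one hour in 65°C paraffin, embed, and take 8–10 μm sections. The tracer can still be detected with streptavidin–alkaline phosphatase afterwards.

That range is one laboratory's working practice, and the explanation has not been tested, so send spare siblings through first. If the middle is soft or drops out, look for incomplete dehydration, clearing or infiltration before reducing the xylene.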